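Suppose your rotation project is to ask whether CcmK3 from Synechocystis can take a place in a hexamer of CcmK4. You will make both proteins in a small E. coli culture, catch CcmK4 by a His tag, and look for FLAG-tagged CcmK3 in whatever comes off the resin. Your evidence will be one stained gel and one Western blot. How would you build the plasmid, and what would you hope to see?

Most of you would put both tags on the C-termini. With these two proteins, that gives you less bait and a weaker FLAG band, and you might write off a pair that really does assemble together. Shifting both tags to the N-termini weakens the signal too. Nobody knows why, although each subunit may simply have one end that takes a tag badly.

So write this down: His4 goes on the N-terminus of CcmK4, and FLAG goes on the C-terminus of CcmK3. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours. In a second flask, make His-tagged and FLAG-tagged CcmK4 together as your positive control.

Look at the stained gel first, because an eluate with no bait tells you nothing about mixing. Then look at the blot, where you should expect an intense CcmK3 band, though below the control.

Don't carry this arrangement over to every pair, since CcmK1 and CcmK2 do very well with two C-terminal tags. For your project, though, clone His4-CcmK4 with CcmK3-FLAG.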